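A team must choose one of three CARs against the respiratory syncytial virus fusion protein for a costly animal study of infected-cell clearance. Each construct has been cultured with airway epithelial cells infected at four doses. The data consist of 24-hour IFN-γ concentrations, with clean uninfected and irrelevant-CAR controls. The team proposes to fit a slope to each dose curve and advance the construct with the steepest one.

The fusion protein also covers the virions that these cultures release. At dose d, let C(d) be cell-surface antigen and V(d) be free virions. Because either can engage a CAR, cytokine output is Y = f(C, V). For a small dose increase,

ΔY ≈ (∂f/∂C)ΔC + (∂f/∂V)ΔV.

Both ΔC and ΔV are positive, so the slope can be steep even when ∂f/∂C is zero. The ranking could therefore reward sensitivity to particles. Uninfected controls supply only f(0, 0), which cannot separate the terms.

It follows that we need f(0, V). Measure supernatant genomes by qPCR at every dose, then expose each construct and the control T cells to matching amounts of purified virions for 24 hours without targets. If f(0, V) approaches f(C, V), virions could explain that construct's signal.

Subtraction would isolate the cellular contribution only if f were additive, which is unknown. Cell recognition therefore needs its own measurement. Confirm fusion protein on unpermeabilised targets, measure infected-cell lysis above that with non-transduced T cells, and base the choice of construct on that specific lysis.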